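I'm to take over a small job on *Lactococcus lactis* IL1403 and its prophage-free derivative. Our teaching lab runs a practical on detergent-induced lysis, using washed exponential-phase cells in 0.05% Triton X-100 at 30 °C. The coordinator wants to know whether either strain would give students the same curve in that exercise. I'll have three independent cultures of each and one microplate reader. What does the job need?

My first thought is that this pair can look alike in one assay and differ in another. The cured strain lyses faster in plain phosphate buffer at 37 °C, and Triton hides that gap. It would matter if I were asked whether curing changes autolysis in general.

But the coordinator is asking only about the Triton curve at 30 °C. That is exactly what the usual assay measures, so I'll run it as it stands.

I'll grow the cultures in M17 with 0.5% glucose to OD600 0.6, spin them at 5,000 × g for 15 minutes at 4 °C, and wash once in 50 mM potassium phosphate, pH 7.0. Then I'll resuspend to OD600 0.7 in the same buffer with Triton and take readings every 15 minutes at 30 °C. After subtracting blanks, percentage lysis is 100 × (1 − ODt/OD0).

If both strains lyse clearly and any gap falls within the scatter between cultures, I'll tell the coordinator that either will serve for this exercise.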